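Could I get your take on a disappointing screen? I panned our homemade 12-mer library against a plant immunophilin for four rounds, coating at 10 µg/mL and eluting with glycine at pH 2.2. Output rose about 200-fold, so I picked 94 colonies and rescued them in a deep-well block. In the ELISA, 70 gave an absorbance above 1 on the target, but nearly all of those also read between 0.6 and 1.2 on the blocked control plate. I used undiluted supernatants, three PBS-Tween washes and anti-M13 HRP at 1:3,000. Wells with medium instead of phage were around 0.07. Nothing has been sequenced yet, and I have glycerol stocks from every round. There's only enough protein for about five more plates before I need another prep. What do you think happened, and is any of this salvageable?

You most likely enriched phage that bind the blocker or plastic, with undiluted supernatant and only three washes inflating the background. Real binders could be hidden underneath, so it is worth one more plate. The clean medium wells largely clear the antibody, but rising output doesn't prove specificity.

Retest the 20 clones with the best target-to-control ratios at 1:10 and 1:100, on target and control wells, alongside insert-free or unrelated phage. Use a different blocker, preincubate the phage in it with 0.1% Tween, and wash eight times. Coating at 2 µg/mL should suffice and will stretch your protein. Keep clones with at least three- to fivefold selectivity, then check them against an unrelated protein carrying the same tag.

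Sequence those 20 meanwhile. Peptides rich in tryptophan, tyrosine and phenylalanine suggest plastic binding, though the ELISA should decide what you discard. If your vector is an antibody phagemid with a long tagged linker, that linker may make a selective hydrophobic peptide look sticky even when control phage are clean. Before discarding such clones, move two or three onto a spacer of three alanines and compare with the originals at matched virion concentrations. Keep any that lose background but still bind the target.

If none passes, return to the round one or two stock and pan twice more, depleting on blocked wells, alternating blockers and washing 10 to 15 times. That takes only a few coated wells. Run a target-free well alongside, and look for a tenfold difference before picking. If your immunophilin binds cyclosporin A or FK506, eluting with that drug instead of acid will favor active-site binders.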